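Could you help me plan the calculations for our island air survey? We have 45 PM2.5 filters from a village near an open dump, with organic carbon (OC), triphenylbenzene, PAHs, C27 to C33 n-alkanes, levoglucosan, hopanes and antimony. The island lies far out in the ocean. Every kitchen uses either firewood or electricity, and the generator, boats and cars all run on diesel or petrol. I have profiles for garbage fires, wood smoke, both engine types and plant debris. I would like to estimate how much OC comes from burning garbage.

Your five profiles are suitable for an ordinary chemical mass balance. I first looked at how people cook, because where LPG or natural gas is used, leaving out its PAH-rich exhaust can exaggerate garbage burning even when triphenylbenzene is fitted. Your kitchens and engines burn neither, so you have no reason to add that profile.

1. Express every profile as marker mass per unit OC. Fit each ambient marker as the sum of those ratios multiplied by the unknown source OC values, weighting by uncertainty.
2. Include triphenylbenzene, levoglucosan, hopanes, PAHs and both odd and even alkanes. Use the modified pseudo-inverse normalized matrix to see what determines the garbage term.
3. Review R², χ² and residuals, and combine the engine sources if they are inseparable.
4. Change the garbage and wood profiles in turn. Dumps often smolder, so include a profile for that condition.
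5. Check that triphenylbenzene broadly tracks antimony, without expecting a tight relationship.

Report garbage OC over measured OC, with the spread from step 4.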